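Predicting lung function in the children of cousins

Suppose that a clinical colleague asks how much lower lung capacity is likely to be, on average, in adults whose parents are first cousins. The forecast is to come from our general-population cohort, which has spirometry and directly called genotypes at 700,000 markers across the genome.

1. Calculate F_ROH, the genome fraction in homozygous runs over 1.5 Mb. The SNP-wise alternative, F_UNI, shrinks the slope, and hence your forecast, by a factor of about var(F_ROH)/var(F_UNI). Outbred cohorts are affected most.
2. Regress lung capacity on F_ROH, including age, sex and ten principal components to limit confounding.
3. Fit F_UNI alone and alongside F_ROH, because labs' results differ. Expect that shrinkage alone, and little contribution jointly.
4. Unless the check clearly disagrees, base your forecast on the F_ROH slope multiplied by 0.0625, the expected inbreeding of first cousins' children.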